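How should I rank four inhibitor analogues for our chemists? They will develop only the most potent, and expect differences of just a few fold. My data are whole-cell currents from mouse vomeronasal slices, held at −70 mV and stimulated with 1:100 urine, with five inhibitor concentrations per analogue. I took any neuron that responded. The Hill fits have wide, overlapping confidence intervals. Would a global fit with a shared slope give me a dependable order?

A shared slope is unlikely to rescue the ranking. Each point is a fraction of a urine response of only a few picoamperes, so the partial blocks that determine the curve are comparable to noise.

Collect the curves again with 10 nM 17β-estradiol 3,17-disulfate (E1050). Responsive apical neurons can give around 500 pA at −70 mV, where even 20% inhibition is about 100 pA. Allow substantial screening time, because responders may be one in ten or rarer than one in a hundred. Support for this amplitude is narrow, so confirm it with your mice and internal before committing all four compounds.

Start with 5 s pulses and matched DMSO. Establish recovery time, rundown and the coefficient of variation (CV) in vehicle, and use n pulses per condition such that CV × √(2/n) is under 0.07. Compute each cell's block as 1 − I(drug)/I(control), checking washout.

Then fit block = 1/[1 + (IC50/c)^h], where c is concentration and h is slope. Rank by apparent IC50, with confidence intervals, since the analogues could act at different transduction steps.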